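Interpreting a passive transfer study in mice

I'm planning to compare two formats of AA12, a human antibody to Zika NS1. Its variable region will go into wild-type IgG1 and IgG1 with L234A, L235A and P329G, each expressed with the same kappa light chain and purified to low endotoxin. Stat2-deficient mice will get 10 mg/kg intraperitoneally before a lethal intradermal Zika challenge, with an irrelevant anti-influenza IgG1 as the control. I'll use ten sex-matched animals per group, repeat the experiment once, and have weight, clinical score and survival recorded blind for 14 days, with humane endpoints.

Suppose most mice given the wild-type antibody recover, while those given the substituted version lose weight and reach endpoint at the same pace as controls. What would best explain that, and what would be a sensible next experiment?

Survival and weight tell me whether disease was controlled, so I need to ask what could make the substituted antibody look like the irrelevant control. NS1 is secreted and displayed on infected cells but is not part of the virion, so ordinary neutralisation is not expected. An antibody could still protect by blocking a harmful activity of NS1, but if that were sufficient, both formats should work.

Could the substitutions have weakened antigen binding? They lie in the lower hinge and CH2 domain, far from the binding site, and both antibodies have the same variable regions and light chain. Complete loss of protection at 10 mg/kg would probably require a large fall in affinity, which is very unlikely from these changes. A side-by-side NS1 ELISA would be enough to exclude a bad batch.

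Could the variant simply disappear faster? These substitutions largely preserve FcRn binding and stability, so I expect similar exposure during the critical first week. What they do abolish is nearly all Fc-gamma receptor and C1q binding. Wild-type human IgG1 engages mouse Fc-gamma receptors well, and the anti-influenza control shows that a functional Fc without NS1 recognition is not enough.

I would conclude that AA12 protects through Fc effector functions, most likely by directing the clearance of NS1-bearing infected cells, and that binding alone is insufficient at this dose. Because the substitutions remove both receptor and complement activity, my next experiment would separate the two. I would repeat the challenge with a K322A variant, which greatly reduces complement activation while largely retaining receptor binding, alongside the existing groups, and measure viral loads in blood and tissues. I would confirm its behaviour on infected cells with receptor activation and complement deposition assays. Retained protection would point to Fc-gamma receptors, while reduced protection would implicate complement.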